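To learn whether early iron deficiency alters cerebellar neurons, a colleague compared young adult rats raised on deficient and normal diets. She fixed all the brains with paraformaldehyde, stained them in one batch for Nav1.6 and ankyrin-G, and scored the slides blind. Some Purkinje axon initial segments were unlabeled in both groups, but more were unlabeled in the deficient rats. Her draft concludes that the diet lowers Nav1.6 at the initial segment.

That conclusion is unconfirmed, and the unlabeled control segments are a warning. Paraformaldehyde probably masks channel epitopes, and a weak antibody adds further misses. One group's tissue can suffer more than the other's despite shared solutions and blind scoring, so better detection could erase the entire difference.

Before claiming any reduction, she should prepare additional rats by perfusing with PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, with an overnight postfix. She should try several Nav1.6 antibodies on normal tissue, aiming for labeling of almost every segment. Kv1.2 makes a clearer landmark than ankyrin-G, which fills the granule layer, because it outlines the pinceau around each Purkinje initial segment. After verifying that pinceaux persist on both diets, she can compare the percentage that enclose a positive segment in each rat.

The support for this approach comes from mice, so her pilot must show that it transfers. Glyoxal's separate contribution is also uncertain. She can test it by varying the fixative while keeping the antibody and landmark the same.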